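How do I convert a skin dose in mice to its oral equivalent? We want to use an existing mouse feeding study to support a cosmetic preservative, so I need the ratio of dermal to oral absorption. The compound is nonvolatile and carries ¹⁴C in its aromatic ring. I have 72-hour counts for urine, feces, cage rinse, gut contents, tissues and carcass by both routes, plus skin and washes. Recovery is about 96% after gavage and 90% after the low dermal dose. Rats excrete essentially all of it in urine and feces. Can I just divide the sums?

Not yet, because neither sum includes expired air. Label exhaled as CO₂ belongs in the absorbed dose, and the omission need not cancel in a ratio. Mice can exhale a ring label that rats do not. They may lose only a few percent of an oral dose that way, yet around a quarter of what they absorb from a low dermal dose. Your oral equivalent would then be too small.

Measure the loss by both routes, including your lowest dose:

1. Put each mouse in its own sealed, flow-through glass chamber that separates urine and feces. Protect the skin site from grooming.
2. Pull the exhaust through two isopropanol traps for volatile organics, followed by two 1 N sodium hydroxide traps for CO₂. Keep all four on ice.
3. Replace them at 4, 8, 12, 24, 48 and 72 hours. Count each separately, and shorten the intervals if label breaks through to the second of a pair.
4. Calculate dermal absorption as urine + cage rinse + feces + gut contents + tissues + carcass + CO₂ + exhaled volatiles. Show washed dose-site skin separately as potentially absorbable.
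5. Look for 90–110% recovery, with a gap that is small beside the absorbed fraction.
6. Check evaporation in a dosed chamber with no mouse, confirm CO₂ by precipitating barium carbonate, and compare the trapped percentage with your radiochemical impurity level.

Include the traps in oral absorption too. After gavage, feces and gut contents may contain unabsorbed compound, so you need biliary or intravenous data to interpret them. Then calculate oral equivalent = dermal dose × dermal fraction absorbed ÷ oral fraction absorbed.

Meanwhile, call your dermal sum a lower bound that may be substantially low. Don't treat the missing 10% as CO₂ or cap the loss at the oral gap. The evidence for the sizes above is slim, and why the dermal loss can be larger is unknown, so only your own traps can supply the number.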